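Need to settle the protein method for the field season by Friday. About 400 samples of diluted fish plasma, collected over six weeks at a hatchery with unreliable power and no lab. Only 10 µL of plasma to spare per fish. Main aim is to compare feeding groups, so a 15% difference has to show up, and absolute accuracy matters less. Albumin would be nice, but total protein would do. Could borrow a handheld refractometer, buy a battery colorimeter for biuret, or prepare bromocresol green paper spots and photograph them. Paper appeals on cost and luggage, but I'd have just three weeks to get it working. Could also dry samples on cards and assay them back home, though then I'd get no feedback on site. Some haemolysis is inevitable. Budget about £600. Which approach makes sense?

Borrow the refractometer and measure total protein on undiluted plasma. It needs no power or reagents, and a 15% difference is typically 5 to 6 g/L against a readability of 1 to 2 g/L. Three weeks is tight for validating paper, and bromocresol green binds unpredictably across fish species.

1. Before Friday, check that 7 to 8 µL gives a sharp line on that instrument, as some need more. Ideally, compare a dozen plasmas with biuret.
2. On site, zero with distilled water, work in the shade and read a control daily. Read before diluting, which would shrink the signal too far.
3. Sample after a consistent fast, usually 24 hours, because lipid and glucose inflate readings and could mimic a diet effect.
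4. Score haemolysis and cloudiness, setting exclusion rules beforehand. Slight pinkness is usually tolerable.
5. Dry a measured 2 µL on a card and store it with desiccant. Elute whole spots from a subset at home, alongside similarly dried standards, to confirm any difference.

Mix feeding groups across sampling days and spread fish across tanks, since tanks are your true replicates.

If the volume is too small, the plasma has to be diluted or it is often milky, buy the colorimeter. Use about 10 µL of plasma equivalent in 500 µL of biuret reagent, checking the cuvette's minimum fill, and read near 540 nm after 30 minutes.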